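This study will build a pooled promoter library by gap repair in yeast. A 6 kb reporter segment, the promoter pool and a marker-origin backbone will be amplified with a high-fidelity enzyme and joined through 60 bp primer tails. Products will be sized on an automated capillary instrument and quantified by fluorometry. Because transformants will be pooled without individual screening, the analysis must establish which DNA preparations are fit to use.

Acceptance will depend on re-amplifying each diluted, purified product with 20-nucleotide primers matching its outermost bases, since tailed primers would regenerate absent overlaps. Capillary sizing cannot reliably detect a 1% terminal loss, which may limit assembly more than polymerase errors do. Controls will be water and a verified construct. Products that fail while the construct amplifies will be remade with a different polymerase, accepting lower fidelity, and reassessed. Passing establishes only that some copies are intact. As supporting evidence is sparse, junction PCR on pilot colonies will precede pooling.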